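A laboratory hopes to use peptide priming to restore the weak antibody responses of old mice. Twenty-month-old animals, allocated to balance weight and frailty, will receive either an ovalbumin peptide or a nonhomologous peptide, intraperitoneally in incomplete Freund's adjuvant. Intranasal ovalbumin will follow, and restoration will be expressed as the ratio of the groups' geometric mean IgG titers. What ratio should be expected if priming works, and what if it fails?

Uneven health is the first concern in aged animals, but the allocation already balances it.

Consider instead what represents the untreated condition: a group that has received a substitute treatment. A substitute can have biological effects of its own. If it worsens performance, subjects who have merely stayed as they were will appear to have recovered.

The substitute here is the nonhomologous peptide. Successful priming should give a ratio above one, but failure need not give a ratio of one. An unrelated peptide can suppress the response to later protein immunization enough to produce a ratio near three, while provoking nothing measurable after priming alone. Possibly it competes for immune resources. Support for the effect is limited, and its size in old mice cannot be predicted, so dividing by three is no solution. As designed, the experiment could report restored immunity in animals that respond as poorly as ever.

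The two outcomes become distinguishable once equally old mice are primed with adjuvant alone and immunized alongside the others. The planned ratio then splits into two factors: test over adjuvant, which measures enhancement, and adjuvant over control, which measures suppression. Estimate each as a difference in mean log10 titer, with a Tukey interval, and convert it to a fold change as 10^difference. If priming fails, the first factor should lie near one, whatever the second does. Report improvement only when the test group is convincingly above both the adjuvant-only and control-peptide groups.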